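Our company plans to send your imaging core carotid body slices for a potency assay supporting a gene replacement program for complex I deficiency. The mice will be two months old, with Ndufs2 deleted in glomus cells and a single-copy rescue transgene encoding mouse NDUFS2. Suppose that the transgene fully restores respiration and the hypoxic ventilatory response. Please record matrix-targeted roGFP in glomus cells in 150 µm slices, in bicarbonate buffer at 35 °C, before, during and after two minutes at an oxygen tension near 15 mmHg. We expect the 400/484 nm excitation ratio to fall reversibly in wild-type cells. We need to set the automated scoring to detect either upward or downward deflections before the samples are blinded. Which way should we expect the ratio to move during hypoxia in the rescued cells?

What does a fall in wild-type cells mean? Oxidation of roGFP favors excitation near 400 nm over 484 nm, so a falling ratio reports a more reduced matrix probe. That is plausible in hypoxia, when electron transport slows, reduced pyridine nucleotides accumulate and less oxygen is available to form matrix oxidants.

Could the rescue restore breathing without restoring that chemistry? I would take this seriously with a bypass enzyme, which could support respiration while lacking the proton pumping and redox behavior of complex I. But this transgene encodes the missing mouse subunit. NDUFS2 has no respiratory activity on its own, so full recovery of respiration implies that the native complex has reassembled, with its usual flavin, iron-sulfur centers and quinone site.

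Could the expression level reverse the response? A single copy does not guarantee normal expression, but the other subunits limit how much complex can assemble, and a serious shortfall is hard to reconcile with normal respiration. I can see dosage altering the amplitude, but have no good reason to expect a change of sign.

Might the ventilatory response come from compensation elsewhere, leaving the glomus cells defective? The acute response depends mainly on the carotid body, and the deletion lies in the very cells being repaired. Restored glomus cell sensing is much the simplest explanation, which also argues against substantial lasting damage at two months.

Could the recording itself turn a fall into a rise? Oxidant signals in the intermembrane space can move oppositely to those in the matrix, but this probe is targeted to the matrix. Its ratio largely cancels differences in probe abundance and is fairly insensitive to modest pH shifts. Slice thickness, buffer, temperature and oxygen tension are shared with the wild type, so I find nothing there to invert one genotype alone.

Which way would I set the scoring, then? I would set it for downward deflections. I expect the 400/484 nm ratio in rescued cells to fall during hypoxia and recover on reoxygenation. Given the wild-type response you anticipate, I am highly confident of the direction.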